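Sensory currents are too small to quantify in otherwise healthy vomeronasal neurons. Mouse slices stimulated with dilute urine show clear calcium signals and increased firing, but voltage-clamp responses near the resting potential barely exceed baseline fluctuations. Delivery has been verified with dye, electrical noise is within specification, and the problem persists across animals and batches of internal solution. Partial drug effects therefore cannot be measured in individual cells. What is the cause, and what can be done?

The currents evoked by dilute urine are probably just that small. Vomeronasal neurons have input resistances of several gigaohms, so a few picoamps can drive firing and a clear calcium signal.

If apical V1R neurons will do, change the stimulus to 10 nM 17β-estradiol 3,17-disulfate (E1050). It can evoke around 500 pA at −70 mV, making a 20% block about 100 pA. That size is unexplained and not widely established, so first confirm it with your own mice and internal. Roughly one cell in ten responds at best, so budget for screening, perhaps with calcium imaging. Give 5 second puffs with matched DMSO, establish stable responses, normalise each cell to its own control, and confirm recovery on washout.

If you need urine or basal V2R neurons, check whether whole-cell recording is reducing the currents further by washing out signalling components or weakening the calcium-activated chloride current that amplifies the response. Fresh batches of the same internal would not fix either problem. Find a responder in cell-attached mode, since many neurons ignore any given urine sample, then break in and stimulate promptly in both current clamp and voltage clamp. If a barely visible current accompanies a good depolarisation, the cell is behaving normally. A response that fades over minutes suggests washout, while one that disappears immediately points towards the internal composition.

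For drug experiments with urine, I'd switch to loose-patch spike counts. Give about five stimuli per condition, at least a minute apart, subtract spontaneous firing, and compare baseline, drug and washout alongside vehicle controls. Use a submaximal stimulus so that saturation doesn't hide partial block. Calcium imaging is better if you need many cells. Both readouts are nonlinear and depend on voltage-gated channels, so check that the drug spares responses to a brief potassium depolarisation.

If you need the urine current itself, use about 140 mM internal chloride with only 0.1–0.5 mM EGTA, include ATP and GTP, and hold at −80 mV to increase the driving force. Expect only modest gains, and bear in mind that this favours the chloride component. For washout, use perforated patch with amphotericin B, or gramicidin if you want to preserve native chloride. Choose deeper cells with intact dendrites and knobs.

Filter offline to 20–50 Hz, average five to ten responses, and measure charge over a fixed window against blank sweeps. If individual estimates remain too noisy, estimate the drug effect across cells, accounting for which animal each came from.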